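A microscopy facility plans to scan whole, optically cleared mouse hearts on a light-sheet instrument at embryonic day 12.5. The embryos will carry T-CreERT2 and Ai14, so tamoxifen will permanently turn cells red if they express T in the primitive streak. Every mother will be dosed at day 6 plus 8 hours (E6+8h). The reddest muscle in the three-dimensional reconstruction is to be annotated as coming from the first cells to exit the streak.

**Which muscle will look reddest?**

In these mice, that dose marks most atrial and outflow tract muscle, against roughly a third of ventricular muscle.

**Would the annotation be correct?**

No, it would be backwards. Ventricular progenitors exit first, but early tamoxifen does not single them out, and it remains active for a day or more.

**What should the facility scan instead?**

It should scan hearts from separate mothers dosed at E6+8h, E6+21h, E7, E7+7h and E7+11h, measuring each region's red fraction. Annotate as earliest the region that goes dark first as dosing moves later.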